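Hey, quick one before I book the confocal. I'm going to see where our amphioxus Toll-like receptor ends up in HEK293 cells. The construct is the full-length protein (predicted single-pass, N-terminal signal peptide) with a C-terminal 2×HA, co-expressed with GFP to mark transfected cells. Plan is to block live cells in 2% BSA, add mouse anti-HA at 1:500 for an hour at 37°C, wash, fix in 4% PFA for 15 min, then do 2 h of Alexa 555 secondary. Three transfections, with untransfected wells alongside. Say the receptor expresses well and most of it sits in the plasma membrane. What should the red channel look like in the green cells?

It should be essentially dark, about the same as your untransfected wells, even with plenty of receptor in the plasma membrane. I'd change the staining before you book.

What decides it is which side of the membrane the tag is on. A single-pass Toll-like receptor with an N-terminal signal peptide is a type I membrane protein, with its leucine-rich repeats outside the cell and its TIR domain and C-terminus in the cytoplasm. Your 2×HA is therefore inside, and IgG can't cross the membrane of a live cell. The anti-HA will have nothing to bind and will be washed away before fixation.

The hour at 37°C won't help, because any antibody taken up by endocytosis stays in the vesicle lumen, while the tag still faces the cytosol. Even if PFA makes the membranes a little leaky, the primary is gone by then. You may see a few bright damaged cells or faint specks of nonspecific uptake, but healthy green cells won't have a red rim. All three transfections would give the same false negative.

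With this construct, fix first, permeabilise with about 0.1% Triton X-100 for 5 to 10 minutes, then block and add the primary and secondary. You should then see a red outline around the green cells, probably with some ER and Golgi signal from receptor in transit. A far-red wheat germ agglutinin stain applied before permeabilisation will help you confirm that the outline is plasma membrane.

If you want direct evidence of surface exposure, move the HA to just after the signal peptide cleavage site and stain live cells at 4°C to limit internalisation.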